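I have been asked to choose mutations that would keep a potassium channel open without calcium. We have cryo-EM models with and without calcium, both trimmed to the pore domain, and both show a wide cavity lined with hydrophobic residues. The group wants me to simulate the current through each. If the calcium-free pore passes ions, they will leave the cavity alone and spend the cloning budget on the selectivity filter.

Most people would restrain the backbone throughout to preserve the model. But drying can require the inner helices to move together, so restraints could make a closed pore conduct and misdirect our mutations. Free side chains are insufficient. I will restrain both models for about 50 ns, then remove all protein position restraints for at least 200 ns without voltage, until hydration and helix spacing plateau. Only then will I measure currents, still unrestrained. If hydration and current both fall well below the calcium-bound control, cavity residues stay on our list.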